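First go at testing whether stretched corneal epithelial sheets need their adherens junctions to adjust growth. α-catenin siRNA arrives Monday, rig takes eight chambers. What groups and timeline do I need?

Use control siRNA and α-catenin siRNA, each static and stretched, with a FAK inhibitor or vehicle, making eight groups. Stretch can activate growth-promoting FAK even with few visible focal adhesions, masking junctional inhibition and leaving no response for knockdown to abolish. This may not hold in corneal cells, so check in the pilot and drop the inhibitor if stretch doesn't activate FAK.

If static chambers can sit off the rig, stretch two per treatment, using one for EdU and one for junction and FAK staining, with matching static chambers in the same incubator. If you only have eight chambers altogether, run one per group. Either way, plan four independent runs.

I'd spend the first week on a pilot with this schedule:

- Before Monday, coat the chambers with collagen or fibronectin and seed to reach 50 to 60% confluence at transfection. Seed a parallel plate for blotting.
- On Monday, transfect with 10 to 20 nM siRNA, and change the medium the next morning.
- On Wednesday, check for confluence. If you use low-calcium medium, raise calcium to about 1.2 mM so junctions can form.
- On Thursday, confirm knockdown, aiming for at least 70 to 80% protein loss. Add 10 µM PF-573228 or vehicle, leave it in throughout, and start stretching two hours later. A sustained 10% strain for 16 to 24 hours is a reasonable first setting.
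- On Friday, add 10 µM EdU for the final hour, fix while stretched, and stain for EdU, nuclei, α-catenin, E-cadherin and basal FAK pY925. For later runs, use the lowest inhibitor dose that blocks any pY925 rise while cells stay attached and cycling.

Count at least 1,000 nuclei per chamber from central fields, blinded, and record density too. Your test is whether the stretch effect differs between siRNAs, which is the interaction term in a two-way ANOVA with run as a block, done separately for inhibitor and vehicle. Losing the response suggests junctions transmit it, while a larger increase suggests they normally restrain it. Masking predicts a fall only under inhibition, which knockdown abolishes.

The main practical risk is that knockdown sheets tear or peel, so try a spare chamber first and drop all groups to 5% if necessary. If knockdown is poor on silicone, transfect on plastic and reseed densely the next day.

Confirm any effect with a second siRNA. Because α-catenin also regulates YAP, an E-cadherin blocking antibody is a useful independent check that the junction itself matters.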